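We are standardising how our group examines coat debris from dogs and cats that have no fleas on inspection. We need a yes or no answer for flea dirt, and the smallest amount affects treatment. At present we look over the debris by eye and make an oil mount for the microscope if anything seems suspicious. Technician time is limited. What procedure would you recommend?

Split every sample dry, test half on wet paper and half by microscopy, and accept either positive. Include clean-looking samples, because the eye misses dirt. Slides also miss many traces, whereas dissolved blood leaves an obvious mark on paper.

Collect by vigorous whole-body fingertip brushing in dogs and with a fine flea comb in cats, and remove hair and bloody crusts. Scatter half on white blotting paper and apply three drops of water. Let it dry for ten minutes, tap the back and read any reddish halo as positive. Use the wait to scan the other half in liquid paraffin, covering the coverslip in rows at ×40 total magnification with moderate light and a lowered condenser. One dark red, comma-shaped or round particle is enough.

If time allows only one test on a dog, keep the paper. The choice matters less in combed cats, which tend to yield more dirt. True sensitivity is unknown and some paper-only positives may be false, so inspect those animals for bleeding skin and log both readings.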